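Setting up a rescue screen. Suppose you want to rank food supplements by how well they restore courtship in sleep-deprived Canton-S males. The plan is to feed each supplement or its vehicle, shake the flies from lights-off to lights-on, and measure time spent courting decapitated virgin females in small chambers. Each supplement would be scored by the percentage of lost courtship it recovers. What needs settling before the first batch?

Likely fault: Rescue scores will be erratic because there is almost nothing to rescue. Percent rescue is 100 × (supplemented shaken − vehicle shaken) / (vehicle undisturbed − vehicle shaken). Overnight shaking (ZT12-ZT0) leaves morning courtship roughly intact, putting the denominator near zero. Shaking over ZT16-ZT4 reduces courtship, and 16 hours impairs it severely.

Fix:

1. Shake for 16 hours, from eight hours after lights-on until the next lights-on (ZT8-ZT0), for about 15 seconds per minute.
2. Include vehicle-fed males shaken over ZT16-ZT0 for 30 seconds per minute. They get the same total and finish at the same time. Expect them to court much more, showing that the deficit is not explained by the amount of shaking.
3. About 30 minutes after shaking ends, assay all groups, including undisturbed males, for 10 minutes.
4. Record walking. Males shaken for 16 hours are slower, so a supplement might restore general activity along with courtship.

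Calculate rescue against the 16-hour vehicle group, and advance the highest-ranking supplements with their walking speeds reported alongside.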